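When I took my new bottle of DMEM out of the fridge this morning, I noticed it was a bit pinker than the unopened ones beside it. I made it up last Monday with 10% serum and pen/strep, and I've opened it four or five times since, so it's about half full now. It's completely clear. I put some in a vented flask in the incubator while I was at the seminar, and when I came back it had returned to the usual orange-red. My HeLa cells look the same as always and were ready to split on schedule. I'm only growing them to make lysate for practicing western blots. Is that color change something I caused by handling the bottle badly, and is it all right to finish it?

You didn't handle it badly, and it's fine to finish the bottle. DMEM is buffered with bicarbonate, so a little CO2 escapes whenever you open it, especially as the air space grows. The pH rises and the phenol red turns pinker. The return to orange-red in your incubator confirms that this is all that happened, and your HeLa cells are growing normally.

Keep it tightly capped in the fridge, warm only what you need, and aim to use it within about a month of adding the serum. If it gets quite purple near the bottom, give that day's portion 30 minutes or so in a vented flask in the incubator before use. You'd only need to discard it early if it turned cloudy, grew floating clumps or went yellow without cells.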